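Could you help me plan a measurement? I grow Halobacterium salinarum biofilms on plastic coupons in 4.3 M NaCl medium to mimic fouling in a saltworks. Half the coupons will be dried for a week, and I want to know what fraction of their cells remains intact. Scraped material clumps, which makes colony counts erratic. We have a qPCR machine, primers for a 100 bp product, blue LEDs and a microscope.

Most people would first add propidium monoazide (PMA) straight to the scrapings to silence dead-cell DNA. That overstates survival, because brine weakens PMA and the S-layer apparently impedes it. Diluting with water risks bursting the survivors.

First, order primers spanning about 580 bp. You need these plus EDTA spheroplasting to delay dead-cell amplification beyond ten cycles. The long target without EDTA manages roughly six, and spheroplasts with your current target roughly three.

Gently resuspend pelleted scrapings in 2 M NaCl and 25 mM KCl, with 15% sucrose to protect live cells and their signal. Use 20 mM EDTA for biofilms. After 10 minutes, look for spheres in the undried control, adding more EDTA if rods remain.

Divide each sample, adding 100 µM PMA to one portion. Give both 10 minutes of darkness and 40 minutes at 470 nm on ice, then lyse and amplify.

Taking ΔCt as the delay PMA causes, the intact fraction is about 2^−(ΔCt − live ΔCt). Include heat-killed biofilm. Dried survivors may tolerate spheroplasting poorly, so cross-check with live/dead microscopy beforehand.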